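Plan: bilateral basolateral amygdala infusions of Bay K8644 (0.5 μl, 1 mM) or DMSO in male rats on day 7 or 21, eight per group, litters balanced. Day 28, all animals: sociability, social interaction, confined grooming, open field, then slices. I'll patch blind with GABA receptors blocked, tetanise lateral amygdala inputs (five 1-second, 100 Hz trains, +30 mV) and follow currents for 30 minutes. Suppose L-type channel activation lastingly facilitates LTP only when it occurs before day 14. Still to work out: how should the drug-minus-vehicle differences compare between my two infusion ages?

Your day 7 group has three weeks to recover and your day 21 group has one, so residual drug action or surgical injury could differ. Age-matched vehicle groups account for the surgery, though, and a single small infusion should clear long before a week has passed.

Behavioural testing just before slicing could also prime amygdala synapses. Every animal gets the same tests, so priming would have to interact strongly with treatment to create or erase the pattern. That is unlikely with these fairly mild tests, and you would need untested animals only to claim that the effect is independent of experience.

Your induction is strong, so a ceiling could conceal facilitation. That would require vehicle cells already to reach maximal potentiation, which the protocol alone doesn't imply, and your vehicle recordings will show how much they potentiate.

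On your supposition, expect a positive drug-minus-vehicle difference in LTP after day 7 infusion and approximately none after day 21. Compare baseline-normalised currents over the last five to ten minutes, and test the treatment-by-age interaction directly. The behavioural differences need not follow the same pattern, since your premise concerns only LTP.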